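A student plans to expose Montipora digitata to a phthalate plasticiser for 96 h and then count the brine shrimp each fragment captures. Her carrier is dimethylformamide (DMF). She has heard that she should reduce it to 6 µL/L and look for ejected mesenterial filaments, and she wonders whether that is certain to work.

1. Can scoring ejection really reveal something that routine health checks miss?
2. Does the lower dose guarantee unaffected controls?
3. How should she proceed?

1. Yes. DMF provokes ejection in at least one clone, probably below the customary 100 µL/L, whereas mortality, tissue loss, bleaching and Fv/Fm reveal nothing over 96 h at 1,500 µL/L.

2. No. Less DMF means less ejection, but no dose has been shown to be safe.

3. She should dose without solvent if measured concentrations show that is practical. Otherwise, she should score ejection blind after 96 h in six separately housed fragments at 6 µL/L and six in seawater. If DMF adds none, she should keep that dose and score both controls before every feeding test.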